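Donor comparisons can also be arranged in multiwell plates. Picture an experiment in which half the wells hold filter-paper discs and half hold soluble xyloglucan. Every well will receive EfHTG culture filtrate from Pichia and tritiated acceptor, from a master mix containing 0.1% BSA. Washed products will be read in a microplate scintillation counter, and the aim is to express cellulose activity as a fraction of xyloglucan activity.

A common master mix does not make the comparison independent of its ingredients. EfHTG works much less well on paper in 0.1% BSA than in a few percent, yet its soluble activity is nearly unaffected. Reading more wells improves precision while leaving this dependence in place.

Prepare two master mixes from one filtrate, giving final BSA concentrations of 0.1% and 3% (w/v). Assign three paper wells and three xyloglucan wells to each, and add matching wells with heat-inactivated enzyme. Cut all discs from identically treated paper. Seal the plate, incubate for 24 hours at 20 °C, and wash, count and subtract the blanks.

Expect the higher concentration to raise the disc counts. When only these rise, use a further row to titrate BSA, and try the lowest near-maximal level. If xyloglucan counts also climb, titrate both and follow the fraction. If disc counts fail to rise, retain 0.1% and examine the paper's accessibility.

Run subsequent plates with the selected concentration in every well, and record it with each calculated fraction.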